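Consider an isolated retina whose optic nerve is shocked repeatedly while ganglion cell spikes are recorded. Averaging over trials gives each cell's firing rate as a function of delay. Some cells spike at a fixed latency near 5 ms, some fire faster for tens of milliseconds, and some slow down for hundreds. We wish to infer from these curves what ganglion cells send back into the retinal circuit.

A shock sends spikes backward along axons, drives coupled partners, and may alter intrinsic excitability. As rough bookkeeping, write the rate change as

Δr(t) = A(t) + G(t) + X(t) − S(t).

Here A is antidromic firing, G is excitation through gap junctions, X is other evoked excitation, and S is suppression through coupled inhibitory cells.

Selecting cells without antidromic spikes removes A but leaves G + X. Shocking the bath removes every term together. Neither operation isolates G, so equating raised firing with coupling simply assumes X = 0.

We therefore need to remove G while sparing X. Record the same cells before and during 100 µM meclofenamic acid, comparing early and late rates separately with the 320 ms preceding the shock. Complete gap-junction blockade leaves

Δr(t) = A(t) + X(t).

Disappearance of S thus checks that the drug acted, and excitation remaining after the antidromic spike points to X. Expect this outcome, though its support is thin and comes from salamander. Suppression is then the firmer sign of feedback.

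The algebra does not identify X. Intrinsic excitability is plausible, but excitatory synapses or efferents could contribute, and partial blockade would leave some G.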